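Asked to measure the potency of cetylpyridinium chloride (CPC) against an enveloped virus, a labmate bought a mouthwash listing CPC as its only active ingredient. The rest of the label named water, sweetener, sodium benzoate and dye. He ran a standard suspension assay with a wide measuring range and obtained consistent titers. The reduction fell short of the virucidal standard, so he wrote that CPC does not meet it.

The sodium benzoate on that label matters. Although listed as inactive, this preservative can weaken CPC enough to turn a pass at the 4 log10 standard into a failure. The aromatic anion probably associates with the positively charged surfactant and encourages micelles, leaving less free to attack viral envelopes. His assay's precision and range cannot expose a bias present in every treated tube.

He should obtain the ingredient concentrations and prepare two solutions, one of plain CPC and one with benzoate added. Both should be tested beside the mouthwash, and ideally a CPC-free vehicle, under the same pH, soil load and timing. He should stop exposure promptly, check recovery and cytotoxicity, and take log10(control titer / treated titer).

Plain CPC answers his original question. A reproducibly lower value with benzoate demonstrates inhibition, and comparison with the mouthwash shows whether anything remains unexplained. This check matters because the effect has only modest in vitro support.

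Meanwhile, he can write that this formulation missed the standard and that CPC alone is probably stronger.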